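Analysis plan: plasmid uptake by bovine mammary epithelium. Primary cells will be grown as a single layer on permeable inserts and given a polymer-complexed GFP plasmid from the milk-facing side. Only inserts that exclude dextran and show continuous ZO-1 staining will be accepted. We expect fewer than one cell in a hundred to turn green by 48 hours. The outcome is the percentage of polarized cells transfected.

Unpolarized cells resting on a sealed sheet escape barrier tests and could supply most positives, so counting the uppermost cells would mislead. We will locate every GFP cell in confocal XZ and YZ views. Cells sharing their neighbors' nuclear level and ZO-1 belt count as integrated, while those above the belt are tallied separately. The outcome is 100 × integrated positives / all integrated cells.

Because transfected cells might be expelled, we will compare overlying cell numbers with undosed inserts, image earlier time points and search apical washes before calling overlying positives artifacts.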